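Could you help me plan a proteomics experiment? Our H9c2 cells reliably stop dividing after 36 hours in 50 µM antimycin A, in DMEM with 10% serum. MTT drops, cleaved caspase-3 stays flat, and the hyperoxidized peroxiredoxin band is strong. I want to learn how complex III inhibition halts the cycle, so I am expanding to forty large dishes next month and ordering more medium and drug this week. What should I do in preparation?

First establish that the arrest survives a change of antimycin lot. If you have only used one, expect the new material to give denser, possibly near-control cultures with an equally strong peroxiredoxin band. Lots of this fermentation mixture are not necessarily interchangeable at 50 µM, however reliable yours has been.

1. Put aside your current material, and buy two other lot numbers so that at least two suppliers are represented.
2. Pilot all three together with vehicle at several doses, keeping serum constant. Seed lightly enough that freely growing cells stay subconfluent.
3. Confirm that oxygen consumption remains blocked for the full 36 hours.
4. Count nuclei, label with EdU, and compare log2(final count/initial count) with vehicle for each lot. Antimycin enlarges these cells, so MTT can conceal modest losses. Add Annexin V/7-AAD to catch death that caspase-3 misses.
5. Run ATF4, CHOP and HO-1 for all lots on one blot. Unusually strong induction is a warning, though there is no validated cutoff.

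Scale up if the lots agree, ideally with myxothiazol agreeing too. If one blocks respiration without arrest, complex III inhibition alone does not explain your phenotype, and the proteomics could largely describe one preparation.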